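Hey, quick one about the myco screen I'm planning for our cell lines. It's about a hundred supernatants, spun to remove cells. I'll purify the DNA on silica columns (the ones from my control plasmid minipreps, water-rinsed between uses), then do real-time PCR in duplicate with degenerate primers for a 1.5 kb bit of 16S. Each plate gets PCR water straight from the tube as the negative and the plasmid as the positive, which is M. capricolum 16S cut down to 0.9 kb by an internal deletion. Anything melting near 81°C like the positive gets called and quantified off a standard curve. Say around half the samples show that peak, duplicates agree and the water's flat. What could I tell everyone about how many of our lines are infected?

Let's start with what column extraction assumes: the silica carries no target before the sample arrives. Rinsing and reusing columns can be tolerable for repeat minipreps, where micrograms of new plasmid swamp the residue. Our supernatants contain very little DNA, and our columns previously held the very sequence we're testing for.

Could enough survive rinsing to matter? Roughly, 10 µg of a 4 kb plasmid is two trillion copies. If only a millionth emerges in a later elution, we still get two million copies, which is a strong PCR positive. Water doesn't destroy DNA, and it won't reliably clear the membrane to the level we need.

That carryover would melt at 81°C because it is the positive control. Duplicates would agree because they share an eluate, and the water would stay flat because it never touched a column. Genuine 1.5 kb product might melt nearby, so the peak can't reliably separate the two. Getting only half positive could simply reflect differences in column history and rinsing.

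So we couldn't tell anyone how many lines are infected. Plasmid carryover is the likeliest source of many of those peaks, possibly all, and the copy numbers would be unusable too. We can run the products on a gel, where 0.9 kb means plasmid and 1.5 kb suggests real 16S worth sequencing. Because the shorter plasmid product can outcompete a real infection, we should get the actual count by extracting fresh supernatants with new columns and clean buffers, away from the miniprep area, taking medium blanks through the whole extraction.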